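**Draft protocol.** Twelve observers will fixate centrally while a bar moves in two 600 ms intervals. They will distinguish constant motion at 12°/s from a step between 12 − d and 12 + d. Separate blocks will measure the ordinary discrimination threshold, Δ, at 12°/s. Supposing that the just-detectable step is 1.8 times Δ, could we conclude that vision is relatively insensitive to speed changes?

**Comments.** This ratio sets a difference within a stimulus against a difference between stimuli. When the first task can also be solved between stimuli, such a ratio may reflect the bookkeeping alone.

Your bars end only d apart, although the step is 2d. Equal sensitivity predicts a step of 2Δ for observers comparing end speeds, or about 1.4Δ for those comparing within-interval changes. A result of 1.8 falls in that range, and would establish no deficit. The threshold comparable with Δ is d, which would be 0.9Δ. Please revise as follows.

1. Fit change accuracy against end speed minus 12, and read both tasks at the same accuracy.
2. Divide both thresholds by 12, since using the starting speed adds inflation.
3. Label the full step as a secondary measure.
4. Infer an extra cost only if the within-observer confidence interval for d/Δ lies above 1.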